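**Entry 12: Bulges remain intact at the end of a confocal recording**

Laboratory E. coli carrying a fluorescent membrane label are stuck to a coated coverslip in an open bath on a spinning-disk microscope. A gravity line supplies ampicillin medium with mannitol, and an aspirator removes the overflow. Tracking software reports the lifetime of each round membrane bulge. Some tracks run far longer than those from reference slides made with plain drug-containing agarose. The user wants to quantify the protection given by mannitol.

**Background.** Bulges burst because they grow, and a bulge separated from its cell can stop growing and remain intact. Tension in the membrane is pR/2, with p the turgor pressure and R the radius, so enlargement brings an attached bulge closer to failure. A gravity feed can dislodge bulges just as a pump can, while the software keeps timing them. Such tracks reveal little about the parent cells.

**Remedy.**

1. Replace the agarose reference with a bath run lacking mannitol. Keep the chamber, measured flow rate, aspiration, drug and solution change the same. Otherwise, the effects of mannitol and flow remain mixed.
2. Acquire at intervals of two seconds or less, allowing for lifetimes of tens of minutes.
3. Begin tracks at one resolvable fitted radius, for example 0.2 μm. For a cell with multiple bulges, time the earliest to fail.
4. Review the connection by eye, especially where growth stalls. Mark a bulge as detached if space appears between it and the cell or if it moves on its own. Log both objects' fates thereafter.
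5. Close each track at rupture and read the last intact radius. List separately events briefer than the longer of one frame and one second. Censor tracks that exit the imaged volume or reach the final frame.
6. State the proportion detached in each bath condition, and plot lifetimes with and without them. Handle detachment as a competing event, since discarding it preferentially removes long-lived bulges.
7. Use bootstrap intervals and distribution-free tests for these roughly exponential times.

**Verification.** Support for the flow effect is modest, and these scoring rules are precautions rather than a proven correction. Graph radius over time for the longest tracks. Flattening after separation points to detachment. If connected bulges without mannitol also outlive the agarose reference, investigate other differences, such as the coating, and retest with the feed reduced or clamped.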